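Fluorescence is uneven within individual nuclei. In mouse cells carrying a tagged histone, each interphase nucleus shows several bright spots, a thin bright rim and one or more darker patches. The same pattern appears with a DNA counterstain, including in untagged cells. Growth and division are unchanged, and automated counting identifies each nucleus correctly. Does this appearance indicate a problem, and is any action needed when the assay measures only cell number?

No, this is normal mouse nuclear structure, and you need not change anything. A tagged histone reports chromatin density, which varies across the nucleus:

- The bright spots are chromocentres, clusters of pericentromeric heterochromatin that are especially prominent in mouse cells.
- The rim is heterochromatin lining the nuclear lamina.
- The darker patches are mostly nucleoli, which contain little chromatin.

Seeing the same pattern with a DNA stain in untagged cells shows that the tag is not creating it. With normal growth and accurate counts, you already have the controls that matter.

Carry on with your current settings. If a later change of objective or exposure makes the software split nuclei at the bright spots, a slight blur before thresholding usually fixes it.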